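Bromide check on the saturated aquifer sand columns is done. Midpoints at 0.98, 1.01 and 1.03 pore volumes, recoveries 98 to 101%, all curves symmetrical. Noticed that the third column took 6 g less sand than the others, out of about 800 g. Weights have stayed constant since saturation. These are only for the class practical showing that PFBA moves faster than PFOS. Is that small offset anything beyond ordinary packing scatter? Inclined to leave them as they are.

That's ordinary packing scatter, so I'll leave them as they are. Midpoints within 3% of one pore volume, full recovery and symmetrical curves give me no reason to repack, and the steady weights suggest that saturation is holding.

The 6 g is only 0.75% of the sand. In the same packed volume, it leaves about 2.3 mL more pore space, or a little over 1% of a likely pore volume of around 180 mL. That could nudge a midpoint by about 0.01, far too little to affect the comparison between PFBA and PFOS.

That just leaves getting ready for the class:

1. I'll keep the columns capped and saturated, then reweigh them and flush with two or three pore volumes of degassed background solution beforehand. Trapped air would hold back extra PFOS.
2. I'll use the same flow rate and background solution as in the bromide check, so those curves can serve as the students' reference.
3. I'll plan on fractions every 0.1 to 0.2 pore volumes for the first two, since PFBA should arrive close to bromide, then every half pore volume for PFOS.
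4. If I don't already know when PFOS emerges from this sand, I'll try a spare column first, because its long tail could carry over into the class run. If it's too slow for the session, I can start early and have the students collect the later fractions.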